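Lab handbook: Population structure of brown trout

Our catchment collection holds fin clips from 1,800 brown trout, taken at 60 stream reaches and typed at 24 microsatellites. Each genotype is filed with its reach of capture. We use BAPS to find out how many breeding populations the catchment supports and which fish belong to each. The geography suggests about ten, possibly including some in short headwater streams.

Collections like this arise when a few big populations supply most fish, while small, recently separated ones contribute a handful each. BAPS's maximum K also limits how finely its starting partition divides them, so a maximum of 20 can lose the same small populations in every replicate.

1. Cluster reaches as groups, ten times at maximum K = 30, because fewer units are easier to search.
2. Record the best log marginal likelihood (logML). Any partition of reaches also partitions fish, so this is a valid benchmark given identical fish, loci and model.
3. Cluster individuals, with replicates. Scoring below the benchmark proves the search fell short.
4. Raise the maximum through 100, 300, 500 and 800, because finer starts preserve small groups. These values are lightly tested, so continue until logML reaches or passes the benchmark and stops improving.
5. If possible, also start from the reach partition, which already scores the benchmark.
6. Keep the top partition, compare membership between routes, and report maxima and scores. Check for siblings, since families can also form clusters.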